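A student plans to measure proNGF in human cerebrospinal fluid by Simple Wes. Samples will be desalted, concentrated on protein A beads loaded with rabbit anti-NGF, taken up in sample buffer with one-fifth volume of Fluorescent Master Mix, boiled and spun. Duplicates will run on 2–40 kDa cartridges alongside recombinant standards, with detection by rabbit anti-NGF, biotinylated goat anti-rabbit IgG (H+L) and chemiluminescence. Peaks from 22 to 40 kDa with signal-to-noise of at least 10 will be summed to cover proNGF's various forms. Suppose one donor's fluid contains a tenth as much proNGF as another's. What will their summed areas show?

It helps to follow everything that ends up in the capillary. Boiling the beads releases proNGF, but it also releases the rabbit capture antibody, which is only held noncovalently by protein A. The DTT normally included in the master mix splits that antibody into heavy and light chains. The heavy chain, near 50 kDa, lies above your window, but the light chain, near 25 kDa, falls inside it. Your goat anti-rabbit IgG (H+L) will bind it directly, whether or not any proNGF is present.

That background would only need to equal the higher donor's proNGF signal to shrink a tenfold difference to less than twofold. It is likely to be much larger, since capture typically uses micrograms of antibody, while a CSF sample probably supplies nanograms of proNGF at most. The light chain will easily pass the signal-to-noise cutoff and agree between duplicates, and standards loaded directly won't reveal it.

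The detection reagents could also react with something in the master mix, such as its internal size standards. However, that would appear in buffer blanks and standard capillaries too, and it should be minor beside the secondary antibody binding its intended target.

The two summed areas will therefore probably look similar, with a ratio much nearer one than one tenth, because both mostly measure capture antibody light chain. Any small difference could simply reflect bead loading or recovery. The student should confirm this by processing antibody-loaded beads without CSF and by omitting the detection primary, since the peak should persist in both. The fix is to detect with an anti-NGF from another species and a cross-adsorbed secondary, or with directly biotinylated anti-NGF and streptavidin-HRP. Once the bead blank is clean, spiked CSF taken through the whole procedure can establish whether a tenfold difference is recovered.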